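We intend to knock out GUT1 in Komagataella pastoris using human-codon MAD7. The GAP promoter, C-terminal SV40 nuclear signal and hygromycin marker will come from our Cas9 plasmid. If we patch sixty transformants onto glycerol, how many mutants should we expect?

You are reusing a delivery method with a new passenger, and a molecule that fails to accumulate where it acts seems feeble however much is supplied. Calcium dyes illustrate the logic: locust neurons expel or sequester several common ones, so good cells give poor signals. Too little MAD7 in your nuclei would likewise make good guides look bad.

I suspect you will get only a handful, possibly none. In the closely related K. phaffii, MAD7 with SV40 disrupts a few percent of colonies, while the native Set7 signal brings that to about three in five, perhaps through better nuclear entry, though it might instead avoid a toxic excess there.

Find out whether your species agrees by trying each signal, singly at the C-terminus, on several coding sequences. Patch sixty colonies per construct and note transformant yields. Don't substitute host codon optimization for this screen, since it can wipe out editing and make transformants scarce.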